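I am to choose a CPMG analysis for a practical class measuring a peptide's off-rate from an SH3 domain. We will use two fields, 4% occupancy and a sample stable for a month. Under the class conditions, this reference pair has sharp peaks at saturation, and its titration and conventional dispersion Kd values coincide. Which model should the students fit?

Degradation is the obvious worry, but a month's stability easily covers a few days of acquisition.

The standard model does dictate one quantity, by making bound R2 equal to free R2, and a wrongly dictated value pushes its error into whatever is fitted. Even short peptides can exchange between bound conformations, raising R2 so that the fitted population falls and Kd rises, perhaps tenfold, with the shifts still correct.

That requires substantial extra relaxation in the complex, which would leave bound peaks broad and drive the two affinities apart. This pair has sharp peaks and agreeing affinities under our very conditions. The students will use the ordinary two-state, equal-R2 fit, float the bound population pB, and report koff = (1 − pB)kex.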